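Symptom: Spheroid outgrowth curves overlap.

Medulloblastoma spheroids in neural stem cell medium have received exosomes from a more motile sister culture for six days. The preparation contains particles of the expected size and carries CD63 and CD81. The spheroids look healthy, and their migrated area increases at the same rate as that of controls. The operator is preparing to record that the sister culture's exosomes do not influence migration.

Overlapping curves can arise from inactive exosomes, or from recipients whose own exosomes and growth factors already supply all the stimulation they can use. Addition alone cannot separate these causes.

Remedy: Repeat with the recipients' secretion turned down. Find a GW4869 concentration, often 10–20 µM, that leaves cells viable for the full run, and confirm that each cell releases fewer vesicles. Partial suppression is normal, but with none the test tells you nothing.

Treat vehicle wells with plain liposomes (A) or donor exosomes (B), and continuously inhibited wells with liposomes (C) or donor exosomes (D). Equalise DMSO. Dose 10 µg/mL exosomal protein from untreated donors at plating and every 48 hours. Image daily for up to a week, normalising to starting area.

Judge activity chiefly by D − C, then assess (D − C) − (B − A) over independent repeats. A gain confined to inhibited wells shows support for migration only under reduced secretion. If the drug slows outgrowth and nothing restores it, consider other ceramide effects and try RAB27A knockdown. Few cultures underpin this remedy, and saturation has not been proved.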